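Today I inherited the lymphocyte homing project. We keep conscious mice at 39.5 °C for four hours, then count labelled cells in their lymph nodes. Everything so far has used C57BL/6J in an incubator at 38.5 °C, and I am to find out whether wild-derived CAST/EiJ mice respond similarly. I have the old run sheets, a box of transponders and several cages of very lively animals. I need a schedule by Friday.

What I have to reproduce is the temperature inside the mouse, and the run sheets only tell me how to get there in B6. Another strain can need air about 5 °C cooler. C58/J sits at target in 33.5 °C and goes beyond 40 °C at our setting, even though it rests cooler than B6. If CAST behaves similarly, I could injure animals and mistake heat damage for an immune difference. Their liveliness makes me wary, although activity is an unproven explanation and I have no CAST value to trust.

So I will schedule a pilot first:

1. I will implant three mice and allow at least three days for recovery.
2. I will begin at 33.5 °C, taking readings five minutes apart until steady and no more than twenty minutes apart afterwards.
3. I will go up 0.5–1 °C only after a plateau short of target, and back down if anyone approaches 40 °C.
4. I will clear with our vet that distress or 40.5 °C means removal and cooling.

Cell transfers can wait until every trace stays within 39–40 °C for four hours.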